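A 490-base-pair PCR band is supposed to identify the fungus Verticillium dahliae. Yet Gibellulopsis nigrescens, which looks similar and lives on the same crops, can give that band too, for unknown reasons. Sequencing a barcode region separates them.

Similarly, a seven-gene type is used to recognise a Staphylococcus aureus strain given to mice. Purchased animals may already carry residents of that type, so failed colonisation can pass for success. In both cases, the test admits more than its users assume, and the target gets the credit.

**Exercise**

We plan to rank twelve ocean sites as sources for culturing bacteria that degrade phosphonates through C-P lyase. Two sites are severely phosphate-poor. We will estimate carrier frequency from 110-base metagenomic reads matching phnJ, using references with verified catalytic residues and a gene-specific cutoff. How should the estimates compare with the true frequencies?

**Solution**

A phnJ match, like the band or the strain type, is a lone credential that others may hold. Here the others are probably proteins with different functions. Verifying residues vouches for the references, but not for each short read.

Expect the worst exaggeration where carriers are rare. The two phosphate-poor sites should be nearer the truth, so their lead will look too small, and culturing effort may be wasted elsewhere.

The size has to be known from experience: phnJ can give about ten times the abundance of its required partner phnI, and even an opposite trend. We have no colonies to retype, so partner genes must provide the second identification. For each of phnI, phnJ and phnM, divide hits by gene length and copies per carrier, then by the mean length-corrected hits of several universal single-copy genes. Rank the sites once all three agree in abundance, best-hit taxonomy and pattern across sites.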